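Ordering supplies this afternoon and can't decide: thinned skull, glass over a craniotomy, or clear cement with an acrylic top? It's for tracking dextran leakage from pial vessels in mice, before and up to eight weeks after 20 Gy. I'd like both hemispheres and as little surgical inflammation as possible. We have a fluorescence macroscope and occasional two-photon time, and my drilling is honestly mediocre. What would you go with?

I'd go with clear cement over intact skull, but top it with glass, which resists scratches and alcohol better than acrylic. You get both hemispheres with no drilling and minimal inflammation.

Order clear C&B Metabond, No. 1 coverslips around 8 mm, headplates, and lysine-fixable 70 kDa Texas Red dextran, since red light passes through bone better. Keep the cement thin and bubble-free, allow two weeks of recovery, and take two baselines. Start with about 50 µL of 25 mg/mL intravenously, imaging before injection and for 30 minutes afterward at fixed settings. Add 10 kDa in another color if you expect subtle leaks.

Irradiation can degrade an implanted acrylic and cement window, and haze can mimic leakage in a way that baselines and shams won't control for. Glass over cement at your dose may or may not be spared, so put two or three windowed mice through 20 Gy first, with an ink dot on the bone, and follow them alongside shams for eight weeks. If the dot blurs more than in shams, irradiate first and implant once the scalp and weight permit, replacing the baselines with age-matched shams.

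The other catch is that the macroscope mixes pial signal with dura and skull marrow, whose vessels also become leaky after irradiation. Measure away from sutures and marrow, normalize to early intravascular signal, and confirm in brain sections, with windowed shams for comparison.

If you must attribute leakage to individual pial vessels, use two-photon imaging in a small subgroup with 3 mm glass craniotomies, a practiced surgeon and four weeks of recovery. Thinned skull suits small fields over shorter periods, but regrows and punishes uneven drilling.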